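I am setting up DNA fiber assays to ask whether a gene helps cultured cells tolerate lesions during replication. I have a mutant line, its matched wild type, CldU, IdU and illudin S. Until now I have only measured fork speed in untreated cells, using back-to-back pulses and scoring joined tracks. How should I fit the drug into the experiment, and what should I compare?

The key is to leave about three hours between removing the drug and adding the second label. The effect of illudin S keeps developing after washout, probably because it must be reduced before it alkylates DNA. Adding IdU at once keeps the tracks close together, but can make a defective mutant resemble wild type.

Allow five hours plus washes.

1. Record an undamaged baseline with 25 µM CldU for 30 minutes, then wash.
2. Apply 50 ng/ml illudin S for one hour.
3. Wash, and incubate for three hours with neither drug nor label.
4. Pulse with 250 µM IdU for 30 minutes.
5. Rinse in cold PBS, harvest and prepare fibers.

Set aside your habit of scoring joined tracks. Over four unlabeled hours, forks travel, finish and start, so neighboring tracks may come from different forks. Compare the two length distributions within each condition. Since the pulses are equal, you can summarize them as median IdU length divided by median CldU length.

Give each genotype a vehicle control on the identical schedule, and check that its ratio is near one. Treated wild type may also be near one, so include PCNA-K164R or polymerase κ-depleted cells to show that the drug worked. A drug-dependent drop in your mutant beyond that in wild type supports a tolerance defect.

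The three-hour interval has narrow support, and slow adduct formation is an inference. Cell lines also differ in activation capacity. Pilot waits of zero, one and three hours, and take the shortest that clearly separates the deficient control from wild type. BrdU pulses read by flow cytometry offer an independent check. Be wary of waiting much longer, because by around six hours fork collapse may be mixed in with slowing.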